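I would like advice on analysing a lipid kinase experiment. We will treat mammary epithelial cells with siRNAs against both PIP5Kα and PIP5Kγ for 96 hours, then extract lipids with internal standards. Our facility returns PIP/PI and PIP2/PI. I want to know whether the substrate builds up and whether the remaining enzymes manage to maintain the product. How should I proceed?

Ask the facility for the underlying peak areas, because both answers depend on PI. In MCF10A cells, this double knockdown lowers PI per sample without significantly reducing viability, and your cells could behave similarly. If the drop reflects fewer cells, the ratios remain valid. If each cell loses a fifth of its PI, an equal loss of PIP2 disappears and unchanged PIP appears to rise by a quarter. You would see both effects you are looking for without either being real.

1. Prepare knockdown and control cultures side by side in at least three independent experiments.

2. Divide each PI signal by its internal standard and nothing else. The standard corrects for recovery, so any biological difference remains visible.

3. Calculate knockdown PI relative to its matched control, with a confidence interval across experiments.

4. Ask whether that interval excludes every shift large enough to change your interpretation. A nonsignificant difference with a wide interval does not qualify. If PI passes, keep the ratios, and consider compensation if PIP2 holds steady.

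5. If PI fails, try an independent measure of input and examine its scatter. In the MCF10A double knockdown, total protein, a loading-control protein and other phospholipids are all too imprecise to reveal a change of about 20% reliably.

6. If nothing is precise enough, record both questions as undetermined. Short inhibitor treatments offer another workable approach, without any guarantee of a better answer. Compare vehicle with a 30-minute dose series of CRT349, whose effect on PIP2 in MCF10A is half-maximal near 30 µM.

7. Confirm with CRT630 at up to 10 µM, avoiding 30 µM because it raises PI. Repeat the PI comparison for both compounds, and interpret your ratios only at doses that pass.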